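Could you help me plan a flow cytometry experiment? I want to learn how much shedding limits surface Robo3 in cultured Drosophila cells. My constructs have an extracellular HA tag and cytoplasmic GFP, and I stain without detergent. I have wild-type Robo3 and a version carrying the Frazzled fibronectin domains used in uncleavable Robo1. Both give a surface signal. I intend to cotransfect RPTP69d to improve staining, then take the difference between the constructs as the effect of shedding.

Surface staining reflects the balance of delivery, internalization and cleavage, so a difference can arise without any change in shedding. That matters here because the Frazzled version of Robo3 is still cut, yet no longer detectably binds RPTP69d or gains surface expression from it. Your comparison could simply measure that lost assistance.

1. Blot both constructs first, since the evidence covers just one chimera and your boundaries may differ.
2. Purify the wild-type cytoplasmic fragment and identify its new terminus by mass spectrometry.
3. Try short deletions or equal-length substitutions there, preserving native fibronectin domains where you can. Be careful near the membrane, where RPTP69d may make contact.
4. On GFP blots at similar expression, require a clearly smaller fragment / (fragment + full-length), along with less HA-tagged ectodomain in the medium.
5. Confirm Slit and RPTP69d binding by co-immunoprecipitation.
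6. Calculate background-corrected HA / GFP in intact cells with and without RPTP69d. Require an increase like that of wild type.

Only a mutant passing all these tests supports your intended comparison.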